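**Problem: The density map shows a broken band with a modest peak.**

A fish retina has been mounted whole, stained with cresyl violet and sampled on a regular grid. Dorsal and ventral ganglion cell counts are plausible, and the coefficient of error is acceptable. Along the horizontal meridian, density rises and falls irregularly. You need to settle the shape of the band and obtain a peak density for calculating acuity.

The usual approach is to trust the map because its peripheral counts and precision look sound, but neither reveals cells that never took up stain. Thick vitreous can be hardest to remove from the centre and meridian, where it weakens staining of the densest cells. A continuous streak may look fragmented, with a peak two to three times too low.

1. Compare the meridian with the periphery under the same illumination.
2. Accept low counts where cells are well stained and widely spaced. Treat faint regions as missing data.
3. If faint regions overlap the likely streak or peak, prepare another retina. Clear the vitreous without scraping the cell layer, recheck the centre and meridian, and record remnants.
4. Mount it ganglion side up, dry it overnight in formalin vapour, and stain it.
5. Confirm even staining before counting or reporting acuity.

Vitreous is known to weaken staining, but the size of the resulting error rests on little evidence, so compare your original and replacement maps. Separate peaks are credible when they recur in clean, evenly stained retinas.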